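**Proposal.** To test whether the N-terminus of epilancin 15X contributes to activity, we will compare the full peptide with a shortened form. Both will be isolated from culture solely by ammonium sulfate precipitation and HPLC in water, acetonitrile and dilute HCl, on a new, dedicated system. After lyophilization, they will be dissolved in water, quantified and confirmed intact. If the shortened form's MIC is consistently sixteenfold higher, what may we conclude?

**Review.** Whenever charged compounds go directly from a column to an assay, I ask whether retained counterions could imitate a structural effect. After HPLC with TFA, trifluoroacetate inflates this peptide's MIC, for no established reason, and calls for at least three lyophilizations from 2 mM HCl.

Your peptides never encounter TFA, though. Both leave the column as chlorides, so there is no trifluoroacetate to remove.

Dissolve them in water as proposed and compare them at matched molar concentrations. A reproducible sixteenfold gap is well beyond twofold assay variation, and you could conclude that the deleted segment contributes to activity against the strain tested.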